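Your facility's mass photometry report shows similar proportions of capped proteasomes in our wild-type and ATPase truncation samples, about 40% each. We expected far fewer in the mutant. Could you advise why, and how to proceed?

My first suspicion is that the measurement conditions are masking a difference, although the mutant may really be normally capped. I'd consider these possibilities in order:

1. Wild-type complexes may be dissociating on dilution to nanomolar concentrations. Use fresh buffer with 1 mM ATP, 5 mM magnesium chloride and no more than about 50 mM salt. Measure immediately, then after 5 and 15 minutes. A falling capped fraction indicates dissociation, which mild crosslinking before dilution can limit.
2. Purification may have selected intact complexes. A regulatory particle tag or pooling 26S fractions discards free core, so compare lysates or purify through a core tag.
3. The percentage may hide differences. Ask us to count free core (about 0.7 MDa), singly capped (1.6 MDa) and doubly capped (2.5 MDa) separately, excluding free regulatory particle (0.9 MDa) from the denominator.
4. The truncation may be tolerated, since the tails contribute unequally to docking. A salt challenge could reveal weaker binding. If yours is yeast Rpt2 missing only its last residue, the tail may still dock, so delete all three HbYX residues before concluding that it doesn't matter.

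The quickest check is a native gel with ATP and magnesium, running both submitted samples beside fresh lysates and blotting for core. A difference in the submitted samples points to our measurement, while a difference only in lysates points to purification. If neither differs across independent preparations, confirm the truncation and test peptide hydrolysis, since gate opening can fail despite normal capping.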